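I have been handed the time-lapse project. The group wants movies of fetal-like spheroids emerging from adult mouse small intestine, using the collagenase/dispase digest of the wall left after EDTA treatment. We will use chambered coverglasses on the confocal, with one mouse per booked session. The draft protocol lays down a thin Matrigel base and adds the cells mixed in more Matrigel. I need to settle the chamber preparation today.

That base won't help, because cells suspended in gel never get to attach on top of it. With embedding, I could lose about two sessions in three. I'll set the base, add the cells in liquid EGF/Noggin/R-spondin medium, and leave them for one hour at 37°C. Only then will I gently remove the liquid, cover them with Matrigel, let it set, and feed. Most mice should then produce spheroids. This rests on one laboratory's experience, so I'll split my first digest between both preparations to check it in our chambers.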